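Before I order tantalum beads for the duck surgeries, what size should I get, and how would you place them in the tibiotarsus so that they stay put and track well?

I'd order 0.8 mm beads for mallard-sized ducks, or 1.0 mm for large breeds or noisy images. Keep 0.5 mm for very small birds.

- Implant four or five per bone, so you can lose one and still have the three you need.
- Put two or three near each end, staggered around the circumference, since nearly collinear beads measure long-axis rotation poorly. Avoid joint surfaces, tendon paths and the fibular nerve.
- Hand drill a hole matching the bead, just deep enough to press it flush into the cortex. Go gently, because beads pushed into the marrow cavity can wander. Tissue adhesive helps secure a loose fit.

Rehearse on a cadaver to check the drill fit and both X-ray views. After healing, distances between beads should have a standard deviation of about 0.1 mm.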